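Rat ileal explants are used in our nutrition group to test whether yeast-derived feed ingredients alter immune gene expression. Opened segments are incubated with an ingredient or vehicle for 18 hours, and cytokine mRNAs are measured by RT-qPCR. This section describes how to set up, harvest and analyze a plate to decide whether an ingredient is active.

Prepare two RNA samples from every well, one from the segment and one from the material it has shed. Detached villi can contain the only detectable response, and the wall alone will pass yield and reference-gene checks without revealing the loss. This advice rests on limited mouse evidence, so pilot it in rats.

1. Cut 1-cm segments and sort them by whether they carry a Peyer's patch. Assign ingredient and vehicle to each type within each rat, because villi from patch-bearing tissue can be more responsive.
2. End the incubation on ice. Remove each segment, rinse it gently in cold PBS, and save the liquid, which holds loosened villi.
3. Draw up all the medium with a wide-bore tip, wash the well, and combine the medium with both washes. This step matters most, as aspirating to waste may discard the responding cells.
4. Centrifuge at roughly 500 × g for five minutes at 4 °C. These settings are provisional, so look for villi in a pilot pellet under the microscope and extend the spin if pieces still float. Retain the supernatant for protein assays.
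5. Add lysis buffer to the pellet promptly to protect its RNA. If you wash it first, centrifuge again to avoid losing fragments.
6. Homogenize the segment by itself. Mixing gives a fold change near 1 + w(F − 1) when only villi respond, where w is their share of baseline target transcripts and F is their induction. A hypothetical sixfold rise with w = 0.1 would shrink to 1.5-fold.
7. Compare pellet RNA amount and quality across treatments, because ingredients may affect shedding or viability.
8. For each fraction and segment type, take ΔCq = Cq(target) − Cq(reference) and fold change = 2^−(ingredient ΔCq − vehicle ΔCq). Count rats as replicates, since wells from one animal are related.
9. Assay both fractions for every new ingredient, because the responding compartment varies with the stimulus. If neither changes, try shorter exposures and verify the preparation's activity.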